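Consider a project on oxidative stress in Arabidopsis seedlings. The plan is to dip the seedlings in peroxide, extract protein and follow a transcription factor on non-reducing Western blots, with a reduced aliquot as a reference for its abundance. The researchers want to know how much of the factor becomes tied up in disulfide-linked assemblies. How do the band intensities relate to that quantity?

A quick calculation of one minus the treated-to-untreated monomer ratio would count any undetected monomer as assembled protein.

A band's signal equals amount × recovery × antibody response. The ratio therefore tracks amount only if the other two factors stay constant. Reducing the extract cannot test this, because it also changes where the protein runs. It follows that size must be recorded first, by separation, and reduction must come second.

For MITF in peroxide-treated human melanocytes, that order reveals mostly monomer-sized protein despite a nearly absent monomer band. Whether this plant factor does likewise needs checking.

Block thiols and compare lane totals. If the upper bands gain what the monomer loses and the total matches the reduced aliquot, use ordinary densitometry. Otherwise, soak an unreduced lane in 500 mM DTT at 65 °C for 15 minutes, run it crosswise into a second gel under reducing buffer, and blot. Monomer migrates alike twice and lands on the diagonal, while released subunits land below. Recovery remains unknown in the equation, so report spot identities without percentages.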